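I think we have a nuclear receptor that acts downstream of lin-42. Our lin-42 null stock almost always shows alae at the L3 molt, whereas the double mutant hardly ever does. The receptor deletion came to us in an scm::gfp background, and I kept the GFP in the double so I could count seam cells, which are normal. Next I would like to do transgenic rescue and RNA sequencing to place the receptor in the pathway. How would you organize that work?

First remove scm::gfp from the double mutant and score its alae again. That integrated array can by itself nearly abolish precocious alae in a lin-42 null, which is enough to explain your whole result. Your strains differ in both the receptor and the reporter, and normal seam counts cannot separate the two, because the count stays normal when the reporter suppresses alae.

1. Assemble four strains: the lin-42 single mutant and the double, each with and without scm::gfp.

2. Hatch them in parallel on uncrowded plates with plenty of food, as hunger is another suppressor. Allow more than four eggs for each animal needed, since only about a quarter of nulls get past early larval arrest.

3. Track individuals through the molts to check that vulval invagination marks the L3 molt in the double as well as the single mutant.

4. Use DIC to record absent, partial and complete alae. Begin with about 20 animals per strain for gross effects. Go to about 100 if you need a mid-range frequency within ten percentage points.

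5. Apply Fisher's exact test to both the any-alae and complete-alae fractions. The two unmarked strains test the receptor, and the two single mutants test the reporter. That second check is worth having, since the interference is known from only one null allele.

6. If the unmarked double resembles the unmarked single, these alae data give you no reason to place the receptor downstream, and I would postpone sequencing. If suppression persists, proceed with the unmarked strains.

7. For rescue with a multicopy transgene, include a promoter-only array, especially if the effect is weak. Extra promoter copies might soak up a factor needed for early alae, although that explanation is untested.

If later work requires labeled nuclei, elt-5::his-24::mCherry is the best first candidate. Check it against unmarked mutants before adopting it.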